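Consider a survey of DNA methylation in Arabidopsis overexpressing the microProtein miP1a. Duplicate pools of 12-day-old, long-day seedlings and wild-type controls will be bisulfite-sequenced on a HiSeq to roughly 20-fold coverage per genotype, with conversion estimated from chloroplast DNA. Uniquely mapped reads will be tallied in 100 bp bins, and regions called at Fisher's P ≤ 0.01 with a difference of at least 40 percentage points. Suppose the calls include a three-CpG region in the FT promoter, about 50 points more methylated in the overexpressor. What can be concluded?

I'll start with whether sampling could produce this. Three CpGs at 20-fold coverage give about 60 observations per genotype, although neighbouring sites share reads, so the effective number could be nearer 20. A split of 75% against 25% gives a P of roughly 0.004 with 20 independent observations, and below one in a million with 60. Across about a million bins, some calls will be false, and an arbitrary hit would deserve caution. But FT is an obvious prior target, since miP1a represses flowering through CONSTANS. Its promoter spans only tens of bins, and those with almost no methylation can hardly produce a 50-point gap by chance. Noise is possible, but it is the less likely explanation.

Next I ask whether the measurement errors cancel between genotypes. Incomplete conversion mimics methylation and can vary among libraries, but it would need to differ by tens of points. The chloroplast control would expose that, and ordinary failure rates are around a percent or less.

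The plants also differ in ancestry. Transformation and separate propagation can fix CG methylation differences, which duplicate pools from one line would share. Such changes are likely somewhere in the genome, though much less likely to land in this particular promoter. They limit how firmly I can assign a cause, without making the measured difference false. A shift in tissue proportions from delayed flowering seems far too small to give 50 points in whole seedlings.

I would conclude that this small FT promoter region is probably hypermethylated in the overexpressor, an association consistent with miP1a's repression of FT. The survey alone doesn't show that miP1a directs the methylation or that the methylation silences FT. I would check that both pools agree, then use deep amplicon bisulfite sequencing in independent lines and their non-transgenic siblings to confirm that the difference follows the transgene.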